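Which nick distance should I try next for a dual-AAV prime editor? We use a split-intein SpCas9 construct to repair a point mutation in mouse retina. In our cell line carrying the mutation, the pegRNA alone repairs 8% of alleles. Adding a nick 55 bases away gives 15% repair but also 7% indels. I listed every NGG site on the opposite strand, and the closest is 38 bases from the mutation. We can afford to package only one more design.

Your list contains only NGG sites, and none overlaps the mutation. Every guide on it can therefore nick unrepaired DNA while the pegRNA nicks the other strand, which promotes indels. Changing the distance leaves that possibility open.

The reassembled editor has ordinary SpCas9 PAM recognition, including weak activity at NAG. Write out the repaired allele and scan the strand opposite the pegRNA protospacer for 20-base targets followed by NAG or NGG. Keep those whose protospacer is changed, or whose PAM is created, by the repair. These PE3b guides act mostly after editing, so they need no minimum nick distance. Prioritize a new PAM or an edit within about ten bases of the PAM.

Support for NAG nicking guides is thin, and yours could be inactive, so screen in your cell line before packaging. Sequence replicates with untreated and pegRNA-only controls. Among guides that beat the pegRNA alone and meet your indel limit, package the one with the best correction-to-indel ratio. If none passes, package without a nicking guide.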